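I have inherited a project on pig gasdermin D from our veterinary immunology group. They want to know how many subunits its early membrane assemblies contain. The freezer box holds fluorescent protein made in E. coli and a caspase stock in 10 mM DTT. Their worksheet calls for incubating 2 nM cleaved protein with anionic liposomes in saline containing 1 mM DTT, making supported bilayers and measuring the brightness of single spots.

My first decision is whether that DTT belongs there. With mouse protein this dilute, 1 mM suppresses stable membrane association, and switching to TCEP or 2-mercaptoethanol does not help. I could end up sizing a few survivors while the rest washes away. Other groups' experience is mixed, and mine is a different species, so I need matched incubations with and without DTT.

The DTT-free sample has to be clean. A thousandfold dilution of the caspase still delivers 10 µM, and I know of no safe threshold. I will exchange both stocks into neutral HEPES saline.

After an hour with liposomes, I will form bilayers and compare dilution-corrected spots per area, including an uncleaved control. That result chooses my buffer. Afterward I can fit Gaussians at multiples of monomer brightness, allowing for dark tags.

I also should not assume that bacteria left the cysteines bare. I will block with N-ethylmaleimide, split the sample with and without hydroxylamine, capture freed thiols and blot. A hydroxylamine-dependent band would support S-acylation, though it would not show that DTT acts by removing it.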